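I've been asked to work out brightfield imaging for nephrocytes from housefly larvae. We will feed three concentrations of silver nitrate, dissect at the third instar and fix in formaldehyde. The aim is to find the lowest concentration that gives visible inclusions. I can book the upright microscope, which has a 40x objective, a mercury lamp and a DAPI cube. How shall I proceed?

This is a detection limit set by colour. If light can alter that colour, the limit belongs partly to my handling of the slides. Pale inclusions at the lowest concentration could escape me, and I would recommend more silver than we need.

In fixed Drosophila garland cells, inclusions can look yellowish until about 10 seconds of mercury light through the DAPI cube leaves them permanently brown, probably as metallic silver. For houseflies, that is only a lead.

I'll therefore photograph a spare silver-fed sample unexposed, then after 5, 10, 20 and 40 cumulative seconds. Larvae without silver get identical treatment and should show no brown granules. If the inclusions darken, I'll choose the earliest time at which they stop changing. Every field at every concentration will then be located in brightfield and given that dose before its photograph, however empty it seems.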